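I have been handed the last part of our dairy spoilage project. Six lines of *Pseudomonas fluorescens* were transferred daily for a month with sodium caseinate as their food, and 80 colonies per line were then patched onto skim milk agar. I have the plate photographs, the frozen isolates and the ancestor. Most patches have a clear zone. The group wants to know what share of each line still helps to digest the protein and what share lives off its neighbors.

Counting zones would tell me who cuts casein into peptides, but feeding on it can take further enzymes. In *P. aeruginosa*, rpoS mutants clear milk normally while relying on their neighbors' secreted aminopeptidase, and they can make up a quarter of a population. My halo-positive isolates therefore need testing too.

Those mutants are recognized by their failure to use N-acetyl-L-glutamate (NAG) as the sole nitrogen source. The evidence is limited to strain PAO1 and the mechanism is unknown, so I must establish whether it holds in my species.

1. I will prepare ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% NAG, and compare the ancestor with a known rpoS mutant at our usual growth temperature. I will read it at 24 hours, allowing longer if the ancestor needs it.
2. If the controls separate, I will patch every isolate onto NAG and milk, counting marginal growth as negative. A halo without NAG growth marks a suspect. I will omit the adenosine test used for LasR in *P. aeruginosa*, since I cannot assume that regulation here.
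3. I will retest doubtful isolates and some positives in liquid NAG for 18 hours from OD600 0.05, because partial mutants can pass on agar.
4. I will grow members of every class alone on casein for 24 hours and calculate m = ln(final CFU/initial CFU)/time.
5. I will compete marked representatives against a cooperator at 1:99 for 24 hours. Cheating requires both poor growth alone and m(isolate)/m(cooperator) above 1.
6. I will sequence rpoS and any psdR counterpart in a subset. Improved peptide uptake can raise fitness without cheating, so the competitors should match in that respect.

I will then sum the confirmed cheater classes, with or without halos. If NAG fails to separate my controls, the casein growth and competition assays will have to decide.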